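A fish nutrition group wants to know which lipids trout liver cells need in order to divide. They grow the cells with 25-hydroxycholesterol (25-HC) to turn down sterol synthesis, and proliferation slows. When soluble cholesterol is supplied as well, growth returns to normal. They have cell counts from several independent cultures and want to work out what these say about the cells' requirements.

Start from what produces a cell count. Growth may depend on cholesterol, on intermediates of its synthesis, or on other processes that 25-HC disturbs. By restraining SREBP-2, 25-HC lowers the expression of enzymes that make both cholesterol and intermediates.

Added cholesterol could therefore replace the end product while repression continues, or it could undo the repression. Textbook feedback predicts the former, but the latter can occur in human T cells, and trout cells need their own test.

Both routes give identical counts. They differ in SREBP-2 target expression in the rescued cells, so that is what must be measured.

Split each culture into vehicle, 25-HC, cholesterol and combined treatments. Run qPCR for the trout counterparts of LDLR, HMGCS1, FDFT1 and DHCR7. Because product roughly doubles each cycle, relative abundance is 2^(−ΔCt), with ΔCt equal to target Ct minus reference Ct. Divide by the same culture's vehicle value.

If the combined treatment stays as low as 25-HC alone, cholesterol probably bypassed the block. If it climbs towards 1, the counts cannot separate cholesterol supply, restarted synthesis and neutralisation of 25-HC.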